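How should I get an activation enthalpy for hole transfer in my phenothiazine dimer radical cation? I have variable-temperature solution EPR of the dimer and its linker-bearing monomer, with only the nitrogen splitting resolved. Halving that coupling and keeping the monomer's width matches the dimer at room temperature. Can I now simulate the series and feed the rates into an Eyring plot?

Best answer: Fix the rate model first. That match does not prove fast exchange or negligible protons, since narrowing from averaged, unresolved proton couplings can offset hopping broadening. Nitrogen-only rates could distort your slope.

Measure the proton couplings by frozen-solution ENDOR, confirming that monomer and dimer agree. Exchange the largest isotropic ones explicitly alongside nitrogen. At each temperature, refit the monomer's residual width with negligible exchange, so protons count only once. Fix it, fit only k, then plot ln(k/T) against 1/T. Evidence is limited, so compare slopes with and without protons.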